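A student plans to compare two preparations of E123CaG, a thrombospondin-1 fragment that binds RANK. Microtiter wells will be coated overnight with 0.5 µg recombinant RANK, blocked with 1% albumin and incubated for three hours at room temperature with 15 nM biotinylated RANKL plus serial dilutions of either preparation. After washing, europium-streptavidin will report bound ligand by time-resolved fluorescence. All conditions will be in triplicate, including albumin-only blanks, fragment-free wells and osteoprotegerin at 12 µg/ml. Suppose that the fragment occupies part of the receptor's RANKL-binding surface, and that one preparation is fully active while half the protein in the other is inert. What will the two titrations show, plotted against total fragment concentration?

The useful starting point is that the wells respond to active fragment, while your horizontal axis counts all of it. If the inert protein really does nothing, any dilution of the half-active preparation is equivalent to the good preparation at half that concentration.

One possible concern is that RANK adsorbed to plastic lacks the mobility and flexibility it has in a membrane. That can alter apparent affinities and leave some receptors unusable. To abolish competition, though, adsorption would have to destroy fragment binding on most receptors while sparing an overlapping RANKL site. That is unlikely, and direct obstruction needs no receptor movement or clustering. Both preparations also meet the same surface, so a change in affinity would affect them equally.

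I also considered whether trimeric RANKL, binding avidly to a dense receptor coat, might be hard to compete away, particularly if the coat soaks up some fragment. This could push the IC50 well above the fragment's dissociation constant, but equal active concentrations would still give equal inhibition. It would only obscure the comparison if the dilution series stopped short of the midpoints.

You should therefore see two descending curves of the same shape, parallel on a logarithmic concentration axis, with the half-active preparation shifted about twofold to the right, or 0.3 log units. Both will start at the fragment-free signal and, given enough fragment, approach the same lower plateau. With complete competition, that plateau will lie near the osteoprotegerin and albumin-only values. The half-active preparation will have about twice the IC50 in terms of total protein, with no loss of maximal inhibition.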